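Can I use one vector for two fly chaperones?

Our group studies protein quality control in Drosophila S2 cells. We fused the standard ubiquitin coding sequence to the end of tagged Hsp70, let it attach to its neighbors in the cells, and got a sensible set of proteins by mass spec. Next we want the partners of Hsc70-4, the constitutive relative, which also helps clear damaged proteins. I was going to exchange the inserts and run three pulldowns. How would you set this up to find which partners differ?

Change the ubiquitin to K48R first, in both the new bait and your working Hsp70 construct. That matters more than anything downstream.

Your setup is a ubiquitin-activated interaction trap, and one paralog's success with wild-type ubiquitin doesn't predict another's. Human HSP70 tolerates it, whereas human HSC70 can go from a rich partner list to essentially nothing. The likely cause is that lysine 48 seeds chains that deliver bait and captives to the proteasome. A bait involved in protein disposal, like yours, is an obvious suspect. Simply exchanging inserts could make shared partners look exclusive to Hsp70.

I would work in this order.

1. Build and sequence both K48R fusions, so the ubiquitin is identical across your comparison.
2. Make a version of each lacking the two terminal glycines (ΔGG), plus a construct expressing the ubiquitin without a bait.
3. Run a western. You want a conjugate ladder from each active bait and none from ΔGG.
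4. Do roughly twelve active and twelve ΔGG denaturing purifications per bait. Three will probably miss many partners.
5. Scale each sample to its recovered bait, and impute gaps from the bottom 5% of intensities.
6. Divide mean active intensity by mean ΔGG intensity for each protein. Get p-values from 1,000 label shuffles, and use a 5% false discovery rate.
7. Discard ubiquitin-only hits, and rank the rest by recurrence in independent experiments. Look for fly Hop and Hsp83, the HSP90 homolog, as positive controls.
8. To pick out likely clients, see which partners disappear with a substrate-binding mutant equivalent to human HSC70 V438F.

The evidence for K48R here comes from a single human cell line, and degradation is an inference, so your fly bait might tolerate either version. A plausible but untested check is to compare wild-type and K48R ladders with and without brief proteasome inhibition. Proximity biotinylation, which involves no fused ubiquitin, offers independent confirmation of the partners.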